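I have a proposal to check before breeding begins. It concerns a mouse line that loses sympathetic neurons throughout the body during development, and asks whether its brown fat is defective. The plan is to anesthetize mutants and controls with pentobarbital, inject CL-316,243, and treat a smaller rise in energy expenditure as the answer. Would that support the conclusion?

It wouldn't by itself. The rise depends on drug, oxygen and fuel reaching the tissue, so it can't locate a defect after a body-wide change. My biggest concern is the anesthetic. Warm-reared Dbh-Cre Ntrk1 flox/flox mice can show a marked deficit under pentobarbital with normal brown fat respiration and UCP1, and much of it depends on anesthesia. Inadequate oxygen supply and impaired insulin secretion are only candidate explanations. Our line is similar enough that I'll measure awake by default, without assuming an effect of the same size.

First I'll have both groups reared at 30 °C from birth, because sympathetic loss does impair recruitment at room temperature. Warm rearing removes most tissue differences, although the mutants may be lighter.

Each conscious mouse will get its own metabolic cage at 33 °C and 90 minutes to acclimate, followed by saline and then 1 mg/kg CL. I'll start the clock at saline and average CL-induced expenditure over minutes 40–180. My ANCOVA will contain genotype, sex and body weight, with genotypes compared within each sex. Awake testing can close most of the gap, but males may retain part. I'll expect movement and handling noise, and I'll plot the time course so that I don't mistake slow for weak.

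If any conclusion rests on anesthetized data, I'll test both genotypes in both states, in balanced order with a washout, matching dosing, handling, temperature and early and late windows. A wider gap under anesthesia means using awake data, while equal gaps let us keep the assay. A difference that depends only on the window suggests altered speed.

Then I'll digest brown fat with type 1 collagenase at 2 mg/mL and record oxygen consumption at baseline and after successive CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM). I'll run genotypes side by side and repeat with chambers exchanged. Rates normalized to baseline don't give depot capacity, so I also need depot mass and thermogenic proteins.

I'll return the proposal with awake testing first, and allow a claim of an intrinsic defect only if the cells respond poorly too.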